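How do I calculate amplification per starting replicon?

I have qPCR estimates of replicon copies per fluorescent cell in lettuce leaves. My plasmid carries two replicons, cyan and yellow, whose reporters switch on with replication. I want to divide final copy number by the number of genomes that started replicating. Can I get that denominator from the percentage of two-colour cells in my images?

You also need the single-colour counts. Linked replicons can establish very unevenly despite equal delivery, so a low two-colour percentage could mean few founders or one rare colour. Assuming equality can shrink your denominator substantially and inflate amplification.

Score cyan-only (C), yellow-only (Y) and both (B) per leaf. With independent Poisson founding, the overall mean is λ = ln(1 + B/Y) + ln(1 + B/C). The first term divided by λ is cyan's share. Since your copy numbers are per fluorescent cell, divide them by λ/(1 − exp(−λ)) to get copies per detectable founder.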